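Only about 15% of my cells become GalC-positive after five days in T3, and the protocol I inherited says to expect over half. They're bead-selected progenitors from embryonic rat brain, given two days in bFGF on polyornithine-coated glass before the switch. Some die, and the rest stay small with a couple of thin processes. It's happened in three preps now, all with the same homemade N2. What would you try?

My best bet is the starting population, either progenitors too immature to respond to T3 or young neurons that came through selection. Embryonic progenitors differentiate more slowly than the postnatal cells many protocols assume, and two days in bFGF may leave few committed oligodendrocyte precursors. The shared N2 is a close second, particularly given the death.

- To get the cells ready, expand them for four to seven days in PDGF-AA plus bFGF, each at 10 to 20 ng/mL. Wash well before adding T3 at 30 to 40 ng/mL, since leftover mitogen holds back differentiation.
- If you use A2B5 beads on cortex, most of the selected cells can be neurons, even after PSA-NCAM depletion. They too are small and bipolar, so stain for Tuj1. If many are positive, first grow for about a week on fibronectin/laminin in serum-free medium with 10 ng/mL bFGF, passaging twice, as neurons attach and survive poorly there. Omit PDGF-AA that week, since it can keep them alive.
- The N2 may have weak insulin, poorly supplied iron or missing selenium. Try commercial N2 and a fresh T3 stock, dissolved in dilute NaOH and diluted into medium containing BSA.
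- Even good N2 is lean, and new oligodendrocytes die readily after mitogen withdrawal. Add 2% B27, or 0.1 mg/mL BSA, 5 µg/mL N-acetylcysteine and 10 ng/mL CNTF. Coat laminin over the polyornithine and change half the medium every two days.

You can separate these in one prep. Compare your current schedule with the longer expansion, then differentiate each in homemade N2, commercial N2, or commercial N2 plus B27, using fresh T3 throughout. Match density at about 15,000 to 20,000 cells per cm². Stain a spare coverslip for Olig2 and PDGFRα at the switch, then score O4, GalC and total nuclei on days five and eight.

Few double-positive cells at the switch points to the starting population. Plenty of O4 with little GalC suggests they need longer, while rescue by commercial N2 alone means you should discard your batch. Stain O4 and GalC live or without detergent, as Triton extracts both antigens.

If nothing helps, run precursors from P1 to P2 rat mixed glial cultures as a positive control, and switch to those if embryonic origin isn't essential.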